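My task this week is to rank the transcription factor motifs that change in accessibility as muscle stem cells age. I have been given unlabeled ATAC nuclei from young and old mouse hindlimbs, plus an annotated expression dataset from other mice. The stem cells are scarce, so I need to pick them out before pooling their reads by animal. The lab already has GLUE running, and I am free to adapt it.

Wrongly included nuclei could pass for age-related motif changes, so labeling comes first. I am tempted to add an RNA cell-type loss to isolate the stem cells. However, tidier RNA clusters do not imply better ATAC assignments. That addition rarely helps, and it tends to make GLUE less accurate.

I will train without labels, then classify each nucleus by polling its 30 nearest RNA neighbors. Supervision would need to prove itself for this method on independently labeled ATAC nuclei, and I have none. I will keep the default and pool reads from those calls.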